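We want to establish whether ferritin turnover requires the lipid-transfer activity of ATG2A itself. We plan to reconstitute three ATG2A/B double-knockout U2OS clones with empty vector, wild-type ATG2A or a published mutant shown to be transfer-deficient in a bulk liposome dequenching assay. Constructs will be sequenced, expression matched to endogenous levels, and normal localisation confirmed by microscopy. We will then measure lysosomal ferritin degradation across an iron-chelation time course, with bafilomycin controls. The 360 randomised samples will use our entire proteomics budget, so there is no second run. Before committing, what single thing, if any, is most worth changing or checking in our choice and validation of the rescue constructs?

I need the mutant to differ from wild type only in lipid transfer, so I should consider what else could separate them. Sequencing removes stray mutations, matched expression removes dosage effects, and putting every construct into three clones deals with clonal quirks. Bafilomycin tells me whether ferritin loss is lysosomal. None of these tells me why a mutant fails to rescue.

Could it retain enough transfer activity to rescue anyway? A bulk assay has a detection floor, so full rescue would be somewhat ambiguous. But endogenous expression limits compensation by excess protein, and the time course should expose a substantial slowing. The likelier outcome is failed rescue, and that is the one I would want to attribute to transfer.

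Here I have a problem. As I recall, transfer-deficient ATG2 mutants generally carry several polar or charged substitutions in the hydrophobic groove, and some were assayed only as fragments. Such changes could disturb the fold, membrane tethering, or binding to ATG9A, WIPI4 and ATG8 proteins. Dequenching cannot resolve this, since a protein that tethers liposomes poorly also transfers poorly. Normal localisation argues against gross misfolding, but one surviving contact could recruit ATG2A while another is lost. A defective scaffold would then stall autophagosome formation and spare ferritin, exactly as a pure transfer defect would, in all three clones.

A second groove mutant would help, but it could share the same collateral damage and would take samples from the main comparison. Testing the remaining functions directly costs no proteomics and can still change which construct I use.

The risk most worth addressing is therefore that this mutant has lost more than transfer. Before committing, I would compare the full-length mutant with wild type for liposome tethering and partner binding by co-immunoprecipitation and immunoblot. If both are preserved, I would run the design as planned. If not, I would hold the budget until I had a mutant that passes.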